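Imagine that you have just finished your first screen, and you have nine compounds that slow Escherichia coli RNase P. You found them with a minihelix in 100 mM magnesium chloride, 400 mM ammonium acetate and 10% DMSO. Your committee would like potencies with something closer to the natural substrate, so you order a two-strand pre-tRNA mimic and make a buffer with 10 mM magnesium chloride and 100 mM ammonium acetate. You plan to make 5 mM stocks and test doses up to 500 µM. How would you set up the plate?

Many of you would keep the DMSO, since the enzyme is the same. But tolerance depends on the substrate and buffer too. Your screen might have coped with 30%, while your new assay may cope with 2% or less. At 10%, expect it to be much slower, perhaps too slow to use. DMSO may unsettle the RNA when ions are scarce, though that explanation is untested.

So before you dissolve anything, run the new reaction at 0, 0.5, 1, 2, 5 and 10% DMSO. Divide each initial rate by the rate at zero, and accept only levels where the ratio stays near one.

Now, how much solvent do you need? It is 100 times the top dose over the stock concentration, which for you is 10%. If that level passes, keep it. If only 2% passes, you need 25 mM stocks, or you dissolve fresh powder in PEG 200, which can work at 10% final. Check solubility, and titrate the PEG too.

And always leave some wells without solvent. Normalize only to vehicle, and even a crippled enzyme reads as fully active.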